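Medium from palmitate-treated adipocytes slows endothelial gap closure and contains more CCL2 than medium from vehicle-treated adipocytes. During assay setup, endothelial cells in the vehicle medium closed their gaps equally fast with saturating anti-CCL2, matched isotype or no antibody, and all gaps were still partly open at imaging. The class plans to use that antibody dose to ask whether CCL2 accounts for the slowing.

**1. Under what conditions would a saturating dose give a misleading answer?**

It would mislead if the cells needed a normal amount of CCL2 to move but were slowed by an excess. Complete blockade would then replace one cause of slow closure with another, making CCL2 look irrelevant. The class would have to titrate the antibody to remove only the surplus.

**2. Which observation decides whether that applies to these cells?**

Saturating antibody left closure in vehicle medium unchanged, at a time when a delay would still have been visible. Baseline CCL2 is therefore dispensable for this readout, and the planned single dose is appropriate.

**3. How should the class run and interpret the experiment?**

They should test both media with the antibody and with an equal concentration of isotype IgG, repeating on independent batches. They then divide the closure that the antibody adds in palmitate medium by the difference between the two isotype groups, vehicle minus palmitate. A value near one suggests that CCL2 accounts for most of the slowing, while a value near zero points toward other mediators.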